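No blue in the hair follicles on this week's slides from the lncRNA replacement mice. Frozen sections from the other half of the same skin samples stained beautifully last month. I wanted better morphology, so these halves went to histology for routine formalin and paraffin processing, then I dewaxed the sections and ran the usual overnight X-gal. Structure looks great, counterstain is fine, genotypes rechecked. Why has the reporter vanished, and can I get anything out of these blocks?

The processing almost certainly destroyed the enzyme. X-gal needs active beta-galactosidase, which doesn't survive routine formalin, solvents and hot wax. Your frozen halves show that the reporter is fine, but neither longer staining nor antigen retrieval will revive its activity.

The blocks are still useful:

- Try an antibody against E. coli beta-galactosidase validated for paraffin, starting with 20 minutes of heat retrieval in citrate at pH 6. Use chromogenic detection because hair autofluoresces, and a red product if the skin is pigmented. Include wild-type skin, and expect lower sensitivity than X-gal.
- Use RNAscope for lacZ RNA if the antibody fails or expression is low. A housekeeping probe will tell you whether the RNA survived.
- Cut H&E sections to show morphology alongside last month's staining.

For blue follicles with paraffin morphology next time, stain before embedding. Fix fresh strips 1 to 2 mm wide in cold 0.2% glutaraldehyde for 30 to 60 minutes, wash, and stain overnight with 0.02% NP-40 and 0.01% deoxycholate to aid penetration. Then postfix in formalin, embed and counterstain with nuclear fast red. Ask histology to keep the xylene steps short, as long exposure can leach the blue.

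If any of last month's frozen blocks remain at minus 80°C, recutting those is your quickest route to more stained slides.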